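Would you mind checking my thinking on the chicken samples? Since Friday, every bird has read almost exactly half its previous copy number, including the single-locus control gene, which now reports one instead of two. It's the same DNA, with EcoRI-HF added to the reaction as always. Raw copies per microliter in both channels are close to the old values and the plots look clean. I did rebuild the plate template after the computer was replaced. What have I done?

You have almost certainly set the reference copy number to one instead of two in the rebuilt template. The software divides target concentration by reference concentration and multiplies by that setting, so every result halves while the raw values stay put. It is an easy slip, because a "single-copy" autosomal gene has two copies per diploid genome.

Check one well by dividing the control gene's copies per microliter by the reference's. A ratio near one means two copies. Then compare the reference setting with a file from before Friday. If it already says two, check that you are reading the copy number column, since the ratio column would also give exactly half.

Correct the setting for all wells, reanalyze the runs since Friday, replace any exported results and save the fixed template. Nothing needs rerunning.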